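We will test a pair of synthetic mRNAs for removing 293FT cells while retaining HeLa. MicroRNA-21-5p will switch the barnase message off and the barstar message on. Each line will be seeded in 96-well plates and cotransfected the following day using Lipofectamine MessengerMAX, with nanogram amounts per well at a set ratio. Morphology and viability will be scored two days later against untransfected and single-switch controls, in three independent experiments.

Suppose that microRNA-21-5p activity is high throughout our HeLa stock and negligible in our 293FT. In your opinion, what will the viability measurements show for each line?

Lipid delivery of mRNA works best on accessible, adherent cultures that take up complexes readily and translate their contents well. MicroRNA switches also need working silencing machinery and a clear difference in microRNA activity. HeLa and 293FT meet the delivery and silencing requirements, and the difference is given.

Uptake could nevertheless vary roughly tenfold or more between cells, raising the possibility that dose decides survival. However, messages mixed before complexing enter together, so their ratio varies much less than their total amount. Barstar binds barnase very tightly, one to one, making the outcome depend chiefly on which protein is in excess. In HeLa, barnase is repressed and induced barstar neutralises the leak. In 293FT, barnase is fully translated while barstar stays low. If each switch responds roughly fivefold, the balance shifts about 25-fold between lines, which should exceed ordinary variation in co-delivery at a sensible input ratio.

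Dose still matters for cells receiving almost no RNA. These 293FT cells will escape and may divide about twice before scoring. In such a readily transfected line, they should leave a residual signal without erasing the contrast.

The measurements should therefore show strongly reduced 293FT viability, with rounded, detached cells and a small surviving population, while HeLa remains near untransfected levels with largely normal morphology. The barnase switch alone should kill 293FT and may also harm HeLa through leaky expression, whereas the barstar switch alone should have little effect on either line.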